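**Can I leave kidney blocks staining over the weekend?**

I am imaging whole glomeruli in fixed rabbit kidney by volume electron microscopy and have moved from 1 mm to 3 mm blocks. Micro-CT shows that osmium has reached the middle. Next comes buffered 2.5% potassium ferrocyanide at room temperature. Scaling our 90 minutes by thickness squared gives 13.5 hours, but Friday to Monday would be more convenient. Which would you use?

**Best answer:** Trust neither untested. That scaling predicts osmium entry, whereas ferrocyanide can wash osmium back out, starting outside. Days at room temperature may disintegrate your blocks, although brief baths can stain unevenly. Labs dispute the safe duration. For 2 mm brain, 17–22 hours at room temperature plus later osmium can work well, but kidney may differ.

Use a complete, validated protocol for kidney this size, or try 1.5, 6, 12, 18 and 24 hours with identical downstream processing. Pick the shortest that gives good rim and centre membranes under the electron microscope.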